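When several things depend on one limited supply, what one takes is denied to the rest. That may explain an oddity of the drug transporter OCT1. A second substrate, added outside to hasten export of a preloaded compound, can hinder it instead, possibly by accumulating inside and taking the inward-facing site.

The case is firmer in guanidine synthesis. Iodine turns a thiourea into a reactive intermediate intended for a secondary amine. If the base is also a secondary amine, it consumes some of that intermediate and produces side products. In neither case would counting the intended molecules predict the output.

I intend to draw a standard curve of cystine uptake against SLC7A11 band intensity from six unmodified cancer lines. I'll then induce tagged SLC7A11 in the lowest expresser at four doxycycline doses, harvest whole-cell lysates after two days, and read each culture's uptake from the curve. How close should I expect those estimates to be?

My curve would be carried into cells where one component has been pushed up alone. If it needs something already in use, only some of the extra copies will get to work. The contested item, equivalent to the inner site or the intermediate, is probably SLC3A2, which SLC7A11 and other transporters need to reach the plasma membrane. Lysates include any copies that never arrive. I expect the estimates to run high, so I would attribute each phenotype to more uptake than the cells really have.

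Introduced SLC7A11 tends to move less cystine per unit of protein than native SLC7A11, even when modestly expressed. The gap's size is unknown, and the tag could contribute. Unlike the chemist, I can't just replace the competitor. I'll extend the doses beyond the reference bands and measure labelled cystine uptake directly, with parental and natural lines in the same run. Each dose will be labelled by its measured fold uptake, and I'll accept the stronger band needed for a match.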